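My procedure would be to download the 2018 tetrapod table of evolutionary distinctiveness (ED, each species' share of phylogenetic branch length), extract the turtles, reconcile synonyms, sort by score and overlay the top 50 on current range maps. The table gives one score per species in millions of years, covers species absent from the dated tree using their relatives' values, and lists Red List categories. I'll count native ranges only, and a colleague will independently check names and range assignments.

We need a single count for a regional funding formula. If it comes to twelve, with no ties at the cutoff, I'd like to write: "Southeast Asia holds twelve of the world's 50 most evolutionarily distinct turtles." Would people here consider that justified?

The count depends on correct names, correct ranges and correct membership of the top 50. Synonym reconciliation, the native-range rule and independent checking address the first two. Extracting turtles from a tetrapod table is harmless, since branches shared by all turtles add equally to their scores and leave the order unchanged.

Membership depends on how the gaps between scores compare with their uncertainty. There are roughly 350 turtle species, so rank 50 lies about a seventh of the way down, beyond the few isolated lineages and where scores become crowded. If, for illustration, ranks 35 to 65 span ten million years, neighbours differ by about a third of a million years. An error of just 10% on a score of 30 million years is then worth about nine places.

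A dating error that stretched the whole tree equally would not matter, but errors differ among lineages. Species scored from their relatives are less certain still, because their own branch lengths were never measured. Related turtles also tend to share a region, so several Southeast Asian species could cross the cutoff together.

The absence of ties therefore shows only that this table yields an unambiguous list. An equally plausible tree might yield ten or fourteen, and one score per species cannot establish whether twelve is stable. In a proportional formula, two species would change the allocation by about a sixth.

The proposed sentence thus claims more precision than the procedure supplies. Softer wording would leave the allocation unchanged, so the count itself needs testing. The main issue is whether scores borrowed from relatives are comparable with scores measured on the tree, since a systematic offset would favour or penalise regions with many unsampled species.

No arithmetic on the stated facts can establish such an offset. Experimental findings suggest that many imputed turtle scores are too generous, while tree-derived scores are reasonably stable. This rests on little evidence, and imputation elsewhere can run high, low or close to the mark, so the direction must be checked for these species.

The appropriate course is to recompute ED on taxonomically complete dated trees, which place unsequenced turtles within their genus or family in many alternative positions. All species should be ranked by median score before the regional overlay, because even one far below the old cutoff might rise. A plot of published against recomputed values, coloured by original scoring method, would expose any offset.

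Twelve is therefore provisional, and the sentence should wait. The funding formula should use the Southeast Asian count from the recomputed top 50, reported with its variation among trees.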